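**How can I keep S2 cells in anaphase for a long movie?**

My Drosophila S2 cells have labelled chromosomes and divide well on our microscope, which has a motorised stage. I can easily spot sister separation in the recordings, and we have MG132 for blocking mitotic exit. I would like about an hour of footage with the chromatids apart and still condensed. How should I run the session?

Such movies arise when proteasome inhibition takes hold after sisters separate but before cyclin B runs out. In S2 cells, that means dosing roughly 30–60 minutes ahead, so adding MG132 when you see separation allows normal exit.

You cannot predict onset that early. Instead, mark many metaphases, take a baseline, add 20 µM MG132 and leave it in. Image every five minutes for at least two hours, keeping cells that enter anaphase about 30–60 minutes after addition. That window comes from few cells, so check which of yours stay separated and condensed.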